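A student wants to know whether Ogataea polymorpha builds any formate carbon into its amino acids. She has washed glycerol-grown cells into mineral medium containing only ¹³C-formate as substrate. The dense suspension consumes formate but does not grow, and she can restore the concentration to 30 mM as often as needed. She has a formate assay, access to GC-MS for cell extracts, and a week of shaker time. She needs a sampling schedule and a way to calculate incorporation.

Consider a free metabolite pool of constant size P. Carbon arrives from formate at rate a, with excess enrichment p, and from old, unlabelled biomass at rate b. The pool's excess enrichment x follows

P × dx/dt = a × p − (a + b) × x.

So x moves towards p × a/(a + b). It tracks recent supply, and it can fall when a falls.

Assimilation costs ATP and reducing power, yet oxidising formate supplies just one NADH. Cells with nothing else probably starve, reducing a while b continues. Label can therefore peak and decline despite refeeding, and using the whole week risks understating assimilation. The procedure follows from this.

1. Harvest at about 24 hours, while formate is still being consumed. By three days, expect lower labelling in most pools, with methionine a possible exception. If possible, add a 2-hour sample for entry points and a late one.
2. Assay formate at every top-up, 5 to 12 hours apart. Consumption is (concentration after the previous feed − current concentration)/(elapsed time × cell density). If it drops sharply, harvest immediately.
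3. Treat parallel suspensions identically with unlabelled formate. Quench all samples in 60% methanol near −27 °C, filter quickly, and extract in hot 75% ethanol.
4. Correct areas for natural isotopes other than the metabolite's own carbons, and divide each isotopologue by their sum. Labelling is the control's M+0 fraction minus the sample's. Keep fragments whose controls match theory within 5%, and require labelling to exceed both that measured error and replicate scatter.
5. Inspect serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct incorporation, whereas carboxyl-only label may be refixed ¹³CO₂.

The equation does not supply the timing. That rests on limited evidence from Komagataella phaffii, with starvation inferred, so the student should use her late sample to check for decline in Ogataea.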